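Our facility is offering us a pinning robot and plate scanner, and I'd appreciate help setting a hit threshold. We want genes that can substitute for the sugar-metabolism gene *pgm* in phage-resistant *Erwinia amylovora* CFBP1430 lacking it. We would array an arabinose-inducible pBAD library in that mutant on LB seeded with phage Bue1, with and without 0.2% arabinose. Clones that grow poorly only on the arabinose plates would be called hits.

Base the threshold on empty-vector clones given arabinose. In this mutant, 0.2% arabinose on LB restores Bue1 infection with no gene added, so your rule risks calling the whole library a hit.

How strongly that shows in pinned colonies needs measuring. First pin the empty-vector mutant with and without arabinose and phage, and scan it exactly as planned. Then include it on every plate, and credit only phage-dependent growth loss beyond its own. If arabinose alone leaves no room to detect more killing, try a non-sugar inducer before screening the library.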